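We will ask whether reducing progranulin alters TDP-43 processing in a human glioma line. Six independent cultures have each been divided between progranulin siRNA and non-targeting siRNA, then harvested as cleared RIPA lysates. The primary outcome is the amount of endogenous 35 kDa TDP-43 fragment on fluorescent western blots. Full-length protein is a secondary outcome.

**Detection.** The planned primary antibody is Abcam ab57105. Despite its overlapping immunogen, Proteintech 10782-2-AP can leave the basal fragment undetected while labelling full-length protein well. Without a measurable baseline, a twofold difference could pass unnoticed.

**Qualification.** Reports vary between laboratories, and the preference may not extend to glioma cells. We will first compare both antibodies on control lysate, requiring a quantifiable fragment at one-third of normal loading and loss of that band after TDP-43 knockdown. An absent band will prompt antibody troubleshooting and will not be scored as zero cleavage.

**Acquisition.** Following 4–12% electrophoresis and wet transfer, PVDF membranes will receive ab57105 at 1:1,000 overnight at 4°C and a near-infrared anti-mouse secondary. Each band will be measured from an exposure in which it is unsaturated, after checking for spillover and subtracting local background.

**Reporting.** Fragment/loading control, fragment/full-length and full-length/loading control will be expressed relative to the paired non-targeting sample. We will check agreement between the fragment ratios and restrict conclusions to soluble abundance.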